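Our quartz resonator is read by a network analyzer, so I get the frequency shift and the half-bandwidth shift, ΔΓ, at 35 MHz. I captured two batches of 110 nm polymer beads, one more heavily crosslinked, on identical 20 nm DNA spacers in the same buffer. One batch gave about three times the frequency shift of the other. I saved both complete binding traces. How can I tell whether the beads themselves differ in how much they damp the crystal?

Most people would first plot ΔΓ/|Δf| against |Δf| and extend a line to zero. For beads on spacers, that intercept depends on the range fitted. The beads interact through the liquid even when sparse, so damping grows roughly as coverage^0.85 while |Δf| stays proportional to coverage. The ratio never levels off in the measurable range, and tripled binding alone lowers it by about 15%.

Compare power-law prefactors instead:

1. Zero both signals just before capture. Convert with ΔD = 2ΔΓ/f, where f is 35 MHz and ΔΓ is not divided by overtone number.
2. Bin the binding data above noise so that the plateau does not dominate.
3. Confirm that log ΔD against log |Δf| has a slope near 0.85 for each batch.
4. Fit ΔD = a|Δf|^0.85 by averaging ln ΔD − 0.85 ln |Δf| and exponentiating.

Report a with its exponent, units and range. The batch with larger a damps more at equal frequency shift. If the slopes disagree, compare ΔD at a common |Δf| instead.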